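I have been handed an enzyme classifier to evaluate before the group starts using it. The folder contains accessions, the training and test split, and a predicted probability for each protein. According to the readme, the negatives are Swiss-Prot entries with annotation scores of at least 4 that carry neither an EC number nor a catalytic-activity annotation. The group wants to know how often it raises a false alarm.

Sets like this come from filtering two database fields and calling the remainder nonenzymes. But catalysis can be recorded elsewhere, and the score only tells me how much annotation exists. I should allow for roughly one in twenty to one in six having catalytic evidence, and perhaps only three-fifths having a supported noncatalytic role. Those expectations rest on limited microbial annotation evidence without assays, so I need my own counts.

The raw rate equals (1 − c)f + cs, with c the fraction of hidden enzymes, s the fraction of them flagged, and f the rate I want. I cannot plug in test recall for s, since training on similar mislabels may have taught the model to miss them.

1. I will fetch names, families, EC numbers, reactions, catalytic Gene Ontology terms, qualifiers and cautions for every negative from our newest release. Where possible, I will recover obsolete entries by exact sequence matches to archived records.
2. I will apply ordered rules with the prediction file closed, catching inhibitors, pseudoenzymes and noncatalytic subunits before I trust names.
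3. I will assign "enzyme" for explicit EC, reaction or catalytic ontology annotations, and "likely enzyme" for name, family or tentative evidence. "Nonenzyme" will require a recognized noncatalytic role and nothing catalytic. Insufficient or conflicting records become "uncertain". Reading a sample of each will help me repair the rules.
4. Only then will I calculate each test grade's size, mean probability and fraction flagged.
5. I will report the overall figure as positive calls among proteins lacking enzyme annotation, next to the supported nonenzyme rate with and without uncertain entries, since clear cases may flatter the model.

If calls concentrate in the enzyme grades, labels are probably part of the problem. Calls on supported nonenzymes probably belong to the model. Confidence alone cannot tell me which is which, and homology-based annotations may share the classifier's errors, so agreement is not proof.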